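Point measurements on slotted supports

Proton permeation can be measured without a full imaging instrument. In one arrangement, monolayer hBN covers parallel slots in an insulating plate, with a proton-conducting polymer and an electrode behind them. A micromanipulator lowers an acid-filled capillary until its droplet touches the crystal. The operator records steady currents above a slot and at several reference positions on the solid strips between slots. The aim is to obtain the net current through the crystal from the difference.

Choose reference positions from an atomic force micrograph recorded after polymer coating. Solid backing alone does not guarantee a blank, because a droplet touching a wrinkle may send protons through the crystal and along the cavity to any slot it reaches, probably through trapped water. Subtracting that reading removes real signal.

Trace ridges to all nearby slots, and place reference droplets entirely on flat crystal, clear of slot edges. Since evidence for this pathway is limited, test it by landing on and beside a connected ridge. Investigate leakage where an active position has no such connection.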